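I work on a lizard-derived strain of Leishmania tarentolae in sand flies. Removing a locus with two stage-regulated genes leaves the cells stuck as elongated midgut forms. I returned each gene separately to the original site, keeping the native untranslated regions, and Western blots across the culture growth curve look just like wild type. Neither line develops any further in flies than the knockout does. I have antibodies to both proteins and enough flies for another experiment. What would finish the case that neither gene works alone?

Best answer: Most people would run RT-qPCR on infected guts and take a positive result as proof of expression. That would leave your question open. Leishmania controls its genes mostly after transcription, and a native-site add-back with perfect culture blots can be transcribed in the fly without giving detectable protein. Spend your flies on measuring the proteins.

1. Restore the intact locus to the knockout, preserving gene order and spacing. Reassembling it from separate constructs may fail to rescue. Match copy number to the single-gene lines if possible.
2. Infect flies in parallel with this line, wild type, the knockout and both single-gene lines.
3. Dissect the relevant gut region when wild type expresses the proteins. If expression starts before the lines differ in development, sample then too, because you can still compare equivalent cells.
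4. Use immunofluorescence, which copes with a few cells of mixed stages. Stain cultured add-back cells alongside and keep imaging settings identical. Cells incubated in sugar medium or gut homogenate cannot replace cells from flies.
5. Set background with knockout cells from the gut. Classify stages by morphology without consulting the antibody signal, then record intensity and percentage positive for each stage.
6. Accept an add-back only if its protein appears in the expected stage and cellular location, at levels comparable to the rescuing intact-locus line.

If a line passes and still stalls, its gene alone is insufficient in that background. If it lacks protein in stages that stain in controls, the construct is suspect, and RT-qPCR can then help locate the fault. If it never reaches the expressing stage, missing protein might have caused the stall or merely followed from it. In both of those cases, report no rescue and leave sufficiency open.

The evidence for this problem is narrow and qualitative, so its frequency is unknown. Your slides will show whether it affects your lines.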